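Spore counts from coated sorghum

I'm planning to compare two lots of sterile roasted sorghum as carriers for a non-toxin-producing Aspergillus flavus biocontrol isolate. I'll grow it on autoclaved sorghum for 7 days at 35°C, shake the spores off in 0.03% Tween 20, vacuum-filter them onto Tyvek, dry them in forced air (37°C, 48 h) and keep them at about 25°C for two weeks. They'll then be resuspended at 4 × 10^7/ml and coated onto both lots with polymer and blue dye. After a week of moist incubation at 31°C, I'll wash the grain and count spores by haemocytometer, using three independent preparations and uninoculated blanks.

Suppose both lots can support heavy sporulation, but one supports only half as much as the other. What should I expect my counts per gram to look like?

Let's start with what the haemocytometer sees: spore-sized particles, alive or dead. Besides new conidia, that includes our original inoculum. If we apply roughly 10 ml of suspension per kilogram, we add 4 × 10^5 spores per gram, whereas heavy sporulation gives roughly 10^8 to 10^9 or more. With no growth at all, we would count well under 1% of that. Starch granules and polymer specks could also contribute, but they generally look different from conidia, and our blanks will show that background.

Could drying and storage hide the difference by killing the inoculum? These conidia tolerate dryness and 37°C well, and even losing half would leave thousands per grain, with a week to colonise it. Both lots also receive the same preparations.

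We could lose hydrophobic spores during washing, but to erase a twofold gap we would need twice the recovery from the poorer lot. That is unlikely with similar grain and the same thorough Tween wash.

So we should expect high counts from both lots, with one at about half the other, for example roughly 2 × 10^9 versus 1 × 10^9 per gram. The blanks should be near zero, and the ratio should reflect the real difference between carriers.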